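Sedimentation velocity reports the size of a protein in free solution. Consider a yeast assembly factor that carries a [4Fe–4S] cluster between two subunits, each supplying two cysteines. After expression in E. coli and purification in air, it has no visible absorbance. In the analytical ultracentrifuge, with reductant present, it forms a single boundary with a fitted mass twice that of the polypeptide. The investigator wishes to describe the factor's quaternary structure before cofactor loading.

The centrifuge weighs a particle without revealing what holds it together. Cysteines arranged to share a cluster can also share a stray metal ion, and zinc, for example, is colorless and stays bound under reducing conditions. An entire preparation can therefore sediment as dimers even though the metal-free protein is monomeric. The apo state is assigned only after the following procedure.

1. Chelate thoroughly. Incubate a portion overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Everything else depends on this step, and brief exposure to EDTA may not accomplish it.

2. Exchange treated and untreated portions into the same degassed, reducing buffer, and sediment them at equal concentrations. A slower species of half the mass implicates a metal bridge.

3. Replace the bridging cysteines with alanine and confirm folding by circular dichroism. A variant that is monomeric with or without chelation locates the bridge. Delete any second cluster site separately to learn whether the bridging site suffices.

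4. Reconstitute the chelator-free monomer anaerobically overnight with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt, load the cells without oxygen, and scan at 280 nm and near 400 nm. Conversion is usually partial. Color should travel with the dimer, and the variant should remain monomeric.

5. Assay iron and acid-labile sulfide promptly, since bridging clusters can decay within hours, even during an anaerobic run. If only dimers carry cluster, clusters per dimer equal bulk iron per two subunits divided by 4f, where f is the fraction of protein in dimers. Subtract clusters at other sites.

Agreement among these tests supports a monomer that dimerizes on loading. A dimer that withstands both mutation and verified metal removal probably has a true interface. The evidence for metal bridging is narrow and indirect, so check it by elemental analysis before and after chelation.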